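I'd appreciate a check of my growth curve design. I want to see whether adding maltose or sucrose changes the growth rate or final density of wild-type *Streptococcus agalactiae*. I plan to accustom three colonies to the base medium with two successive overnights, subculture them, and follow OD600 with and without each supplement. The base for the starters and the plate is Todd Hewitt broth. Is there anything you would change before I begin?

Grow the starters in the same broth as the assay, just as you propose, and bring them all to the same growth phase. That gives each supplement a comparable inoculum.

Acclimation becomes a concern when this species is passaged in chemically defined medium. There, one to three overnights can enrich mutants of the fatty acid synthesis repressor FabT, so one precultures in Todd Hewitt, washes, transfers late and checks *fabT*. Your cells stay in Todd Hewitt throughout, and that selection has not been seen in it. You have no reason to add washes or sequencing.

1. Keep the three colonies separate through both overnights, so that they remain biological replicates.
2. Dilute each into fresh, warm broth and grow to an OD600 of about 0.4.
3. Prepare broth with each sugar, and add an equal volume of sterile water to the unsupplemented control.
4. Inoculate at about 0.05, with every starter represented in every condition. Include uninoculated blanks, and spread the conditions across the plate.
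5. Read at 37 °C every ten minutes until the curves level off. Limit evaporation, and shake briefly before readings because chains settle.
6. Subtract the blanks and fit the linear part of ln(OD) against time. The slope is the growth rate, and ln(2) divided by that slope is the doubling time. Record lag and maximum density separately, diluting endpoint samples if they exceed the reader's linear range.
7. Average any duplicate wells, then compare each supplement with the control from the same starter. Report the three differences and their spread.

Todd Hewitt already contains glucose, so expect good growth in the control. An extra sugar may affect final density more than the early slope, and acid accumulation may limit both cultures. Describe your results as the effects of supplementing a rich broth, and go ahead with the run.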